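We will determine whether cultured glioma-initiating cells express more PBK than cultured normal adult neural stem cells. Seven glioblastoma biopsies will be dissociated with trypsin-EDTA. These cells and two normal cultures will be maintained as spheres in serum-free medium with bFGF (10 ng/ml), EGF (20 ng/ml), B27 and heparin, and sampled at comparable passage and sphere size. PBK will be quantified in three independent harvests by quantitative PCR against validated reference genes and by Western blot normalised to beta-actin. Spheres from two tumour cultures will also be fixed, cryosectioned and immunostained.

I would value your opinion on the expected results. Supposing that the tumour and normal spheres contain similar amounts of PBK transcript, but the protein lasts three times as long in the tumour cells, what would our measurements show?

Quantitative PCR reports transcript abundance, whereas the blot reports the balance between protein synthesis and loss. With equal transcript and equal translation, a threefold longer lifetime gives up to threefold more protein at steady state.

The medium could affect this, since EGF and bFGF, supported by heparin and the insulin in B27, drive proliferation, and PBK is associated with dividing cells. Both groups receive the same medium, however, and the supposed equality of transcript leaves little sign of differential induction. Culture might raise PBK above its level in patients, but that does not affect a question explicitly about cultured cells.

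Trypsin-EDTA strips surface proteins and briefly stresses the biopsy cells. To distort the comparison, its effect on an intracellular kinase would have to persist through subsequent passages, which is implausible. Matching sphere size likewise limits differences in nutrient and oxygen supply.

Growth itself also removes protein by dilution. As a rough example, half-lives of 8 and 24 hours, with both cultures doubling every three days, would give a 2.5-fold difference. Dilution would erase most of the difference only if PBK were already long-lived relative to the doubling time, or the tumour cells divided much faster. For a cell-cycle-regulated protein in slowly growing spheres, a modest reduction is more likely.

The measurements should therefore show a tumour-to-normal transcript ratio near one and roughly two to three times as much PBK relative to beta-actin, provided both bands are in the linear range. The two sectioned tumour cultures should show PBK-positive cells, probably with uneven staining, but cannot establish a difference without stained normal spheres. The conclusion would be that the tumour cultures contain more PBK protein, which PCR alone would miss. Because faster translation could give the same pattern, a pulse-chase or short cycloheximide chase would be needed to attribute it to stability.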